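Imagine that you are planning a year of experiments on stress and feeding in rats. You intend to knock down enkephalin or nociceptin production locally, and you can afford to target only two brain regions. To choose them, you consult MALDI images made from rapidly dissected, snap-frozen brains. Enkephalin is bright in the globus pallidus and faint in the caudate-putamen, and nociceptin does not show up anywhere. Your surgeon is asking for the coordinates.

Hold off on those coordinates, because you may be ranking regions by how well peptides survive death. Cold merely pauses peptidases. They work before freezing and probably after thaw-mounting, and they can almost erase enkephalin from the caudate-putamen and hide nociceptin altogether.

Make the maps again with new brains, heated first. Preheat a conductive stabilizer to 95 °C. Put in the entire fresh brain, evacuate the holder, and begin within a minute of decapitation, with identical timing for every rat. Run the structure-preserving fresh-tissue cycle to completion, then freeze for storage at −80 °C. Many intact peptides should be several times brighter, at the price of minor deformation that you can live with at 150 µm.

The gain varies by peptide and region and is only roughly known, so verify it. Alongside snap-frozen controls, divide a fragment's regional intensity by its parent's, such as dynorphin A(2–8) over dynorphin A(1–8). Look for less fragment together with more parent. Then shortlist your regions from the stabilized, root-mean-square-normalized maps.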